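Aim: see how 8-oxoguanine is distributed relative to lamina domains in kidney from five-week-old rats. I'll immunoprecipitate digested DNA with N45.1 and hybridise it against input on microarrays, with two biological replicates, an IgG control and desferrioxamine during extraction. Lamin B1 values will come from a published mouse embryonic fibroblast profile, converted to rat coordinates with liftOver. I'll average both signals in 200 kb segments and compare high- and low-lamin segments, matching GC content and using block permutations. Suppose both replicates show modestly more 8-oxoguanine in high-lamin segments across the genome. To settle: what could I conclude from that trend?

The lamin map comes from another species and cell type, so can it stand in for rat kidney? It would mislead if domain positions were largely different. However, lamina domains are typically around a megabase long, and many are shared between cell types and conserved across mammals. Mouse and rat are close relatives, and local liftOver errors matter little in 200 kb segments. Kidney-specific domains will put some segments in the wrong class, which is more likely to weaken a genome-wide trend than create one. The map is adequate at this scale.

Desferrioxamine limits oxidation during extraction, while input and IgG cover DNA representation and nonspecific pull-down. GC matching handles differences in available guanine, and block permutations allow for correlation between neighbouring segments.

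If the trend in both replicates passes that permutation test, I can conclude that 8-oxoguanine in young rat kidney is modestly enriched in regions corresponding to lamina-associated domains. This is a genome-wide association, consistent with a higher steady-state burden of oxidised guanine in DNA near the nuclear periphery.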